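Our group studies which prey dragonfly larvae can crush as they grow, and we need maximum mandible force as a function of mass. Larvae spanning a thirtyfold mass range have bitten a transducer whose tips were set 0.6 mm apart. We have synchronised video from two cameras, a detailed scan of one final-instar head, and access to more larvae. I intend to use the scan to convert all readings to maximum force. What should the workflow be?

Your only scan comes from the biggest stage, while the fixed tips made the smallest larvae open widest. Using that head for everyone assumes the best angle stays constant during growth. If young larvae peak at wider angles, you could compensate them for a disadvantage they never had and miss the shortfall in older ones.

Start by adding several tip spacings within each size class, and scan heads across the range. Try to have at least eight biting larvae within about 25% of each scanned animal's mass.

From the video, find the hinge axis, contact point and opening angle θ. Divide each reading by the cosine of the misalignment between bite and sensor. Multiply by the ratio of contact out-lever to tip out-lever, measured perpendicular to the hinge, and allow for any variation in transducer leverage.

For each scan, calculate:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Digitally rotating the mandible supplies fibre length L, pennation φ and effective in-lever Li. The other anatomical terms are muscle volume V, out-lever Lo and optimal fibre length Lopt. Peak stress σ and curve shape β should come from your species or a near relative.

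Now comes the decisive part. Let each size class have its own angle at which L reaches Lopt, and estimate it by nonlinear least squares. Regress those estimates on mass, merging them only if the data justify it.

Rescale each curve to peak at one, read off f for each bite, and regress log(standardised force/f) on log mass. Your new exponent equals the old one minus the slope of log f on log mass, so it can move either way.

Afterwards, look for reduced scatter and no residual angle trend, and repeat without poorly sampled classes. Matching your own fitted model does not validate it. The shift has been inferred in just one ant species, assuming full activation, negligible passive forces and constant σ and β, so let your larvae establish its direction.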